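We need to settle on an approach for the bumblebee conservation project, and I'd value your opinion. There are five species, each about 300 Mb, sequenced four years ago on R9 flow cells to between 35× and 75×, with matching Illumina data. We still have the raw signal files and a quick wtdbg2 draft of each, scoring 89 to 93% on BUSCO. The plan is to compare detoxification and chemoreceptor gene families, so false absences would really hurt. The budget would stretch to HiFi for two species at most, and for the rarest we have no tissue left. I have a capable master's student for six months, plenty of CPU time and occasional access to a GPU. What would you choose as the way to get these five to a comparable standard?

I'd rebasecall all five and reassemble them through one pipeline. HiFi for only two would make technical differences look like gene family evolution.

Spend the GPU time on super accuracy basecalling, using a Dorado release that still supports R9. Assemble with Flye, trying NextDenovo on one species for comparison, since wtdbg2 can lose genes and collapse tandem arrays. Polish with Medaka and then Illumina, purging haplotigs only where depth supports it. Aim for about 97% BUSCO and check completeness with Merqury.

Annotate identically, reserving three months for manual curation, as automated pipelines miss many chemoreceptors. Check every apparent loss against raw reads and synteny, and copy numbers against Illumina depth.

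Downsample your best dataset to 35× to see what coverage alone costs. Buy HiFi only if important clusters remain unresolved.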